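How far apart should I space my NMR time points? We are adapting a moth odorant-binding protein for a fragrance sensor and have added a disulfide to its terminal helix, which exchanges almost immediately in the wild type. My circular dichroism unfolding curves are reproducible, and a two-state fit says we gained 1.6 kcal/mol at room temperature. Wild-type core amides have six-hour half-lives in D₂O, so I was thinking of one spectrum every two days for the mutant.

Scaling by exp(ΔΔG/RT) predicts fifteenfold slowing, but assumes the entire gain reaches the core. Pinning a loose helix can shift your ellipticity curve while core opening barely changes, so you could miss nearly the whole decay.

Plan for roughly wild-type rates. Sample both proteins densely from 1.5 to 18 hours, aiming for 5% rate precision, and judge global stability only from the slowest amides. Take immediate one-dimensional spectra for potentially larger effects near the disulfide. This behavior isn't widely documented, so keep a few late points to check for substantial slowing.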